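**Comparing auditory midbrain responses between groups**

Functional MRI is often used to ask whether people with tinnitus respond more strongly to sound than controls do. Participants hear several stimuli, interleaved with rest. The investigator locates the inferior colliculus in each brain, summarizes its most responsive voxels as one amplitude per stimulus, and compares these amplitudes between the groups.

It is tempting to assume that errors in defining the nucleus cancel between groups. However, an increase obtained with hand-drawn boundaries and stimulus-specific voxels can disappear when the same scans are measured with a template and one voxel set. The boundary seems the more influential choice, and it can alter patients' values more than controls' values.

After naming a primary analysis, therefore, prepare both template masks and individual masks drawn blind to group. Within each, select the top 10% of voxels once by each stimulus's t-statistic and once by an omnibus F-test against baseline. Use the latter set when comparing stimuli, and include a whole-mask average. Express every amplitude as 100 × mean condition coefficient / mean baseline signal of the same voxels.

Change one choice at a time, tabulating group means, differences and confidence intervals. Then test whether the within-person difference between outlines differs by group. A firm claim requires similar direction and size under both outlines.

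The supporting evidence is sparse and does not establish which outline is more accurate. Even a stable increase may reflect reduced sound tolerance rather than tinnitus.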